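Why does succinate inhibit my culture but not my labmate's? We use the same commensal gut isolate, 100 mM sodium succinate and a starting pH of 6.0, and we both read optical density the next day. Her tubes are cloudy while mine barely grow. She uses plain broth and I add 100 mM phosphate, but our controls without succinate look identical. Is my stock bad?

Test one succinate stock at 0, 10, 50 and 100 mM phosphate, with a succinate-free control at each level. Phosphate can do nothing alone yet turn a harmless acid into a strong inhibitor, so identical controls do not clear it.

Use three independent cultures, match starting pH and skip any salt top-up. Divide each blank-corrected reading by its own control. Ratios falling as phosphate rises suggest an interaction, but check final pH for drift. Little is known across strains, so use the least buffer that holds pH and report any dependence on it.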